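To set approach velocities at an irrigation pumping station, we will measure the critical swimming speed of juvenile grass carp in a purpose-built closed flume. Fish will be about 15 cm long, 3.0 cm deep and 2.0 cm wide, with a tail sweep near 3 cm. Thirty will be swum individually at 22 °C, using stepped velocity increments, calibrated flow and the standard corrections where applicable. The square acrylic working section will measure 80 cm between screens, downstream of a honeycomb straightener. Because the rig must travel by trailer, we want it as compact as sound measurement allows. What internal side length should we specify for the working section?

I'd start with blockage. An elliptical body 3.0 by 2.0 cm presents about 4.7 square centimetres, so the usual 10% criterion allows a side of about 7 cm. At 10 cm the blockage is under 5%, and the correction is small. The 80 cm length is over five body lengths, which leaves reasonable room for bursting and coasting near exhaustion.

That arithmetic treats the fish as a rigid object, however. A swimming carp pushes water sideways and sheds a wake wider than its tail sweep, and nearby walls alter that flow. In a 7 cm section, a centred tail clears each wall by only 2 cm, and at 10 cm by 3.5 cm. As the fish tires, its strokes widen and its path wanders, so clearance shrinks during the very steps that determine the result. Walls could assist thrust, offer slower water or hinder bursts, and a solid blocking correction captures none of these. Any overestimate would carry through to an intake velocity that wild fish can't escape.

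A 15 cm side gives 6 cm of clearance, or two full tail sweeps, on each side. Blockage falls to about 2%, and the fish can turn. Going to 20 cm would need nearly 80% more flow for what I expect is a modest gain.

The fish also consumes oxygen, perhaps a few tens of milligrams an hour, while the pump adds heat. Both depend on the whole loop and are handled by ordinary aeration and temperature control, so they don't set the width.

Specify a 15 cm internal side, with a pump delivering about 34 litres per second if you want to reach 1.5 metres per second. I'm fairly confident that 7 cm is too tight, while the exact margin above it is a judgement. Include the near-wall region in your flow calibration, since fish may hold there.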